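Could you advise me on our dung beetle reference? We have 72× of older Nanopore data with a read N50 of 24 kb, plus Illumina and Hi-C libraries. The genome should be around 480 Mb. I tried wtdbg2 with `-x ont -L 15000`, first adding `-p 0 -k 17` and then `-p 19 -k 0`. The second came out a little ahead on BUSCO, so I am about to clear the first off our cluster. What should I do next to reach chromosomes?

Keep both for now. Your first run used ordinary k-mers and your second used homopolymer-compressed ones. They probably found different overlaps, so the runner-up may hold genes and joins that the winner missed.

1. Most importantly, compare BUSCO identifiers from identically configured searches. Count those complete only in the first run and divide by the number searched. That is roughly the most completeness you could gain.
2. Align the drafts and look for contigs crossing each other's breaks. If the first contributes neither genes nor joins, proceed with the second alone.
3. Otherwise, run quickmerge with the second as query, `-ml 10000`, and `-l` near the first's N50.
4. Assess all three before polishing any. Require better completeness and contiguity, little extra duplication and a size near 480 Mb. False joins also raise N50, and support for this approach is limited, so your own comparison must decide.
5. Give the chosen draft three Racon and three Pilon rounds, then purge haplotigs using your coverage histogram.
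6. Check content against Illumina k-mers, scaffold with Hi-C and correct misjoins on the contact map.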